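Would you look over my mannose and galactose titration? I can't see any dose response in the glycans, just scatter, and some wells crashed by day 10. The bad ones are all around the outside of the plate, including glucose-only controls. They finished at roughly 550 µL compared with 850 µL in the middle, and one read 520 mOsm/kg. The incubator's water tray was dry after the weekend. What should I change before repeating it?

Fix the evaporation first. Your outer wells finished with about 35% less volume than the middle ones, enough to concentrate a 335 mOsm/kg medium to 520. Together with the dry tray and crashed glucose-only controls, that makes a convincing explanation. Osmolality itself alters glycosylation, and the sugar concentrations drifted too, so this plate can't tell you whether there is a dose response.

Refill the tray, check it twice a week and before weekends, and aim for at least 80 to 85% humidity. Fill the perimeter wells with sterile water or PBS and use only the interior for cultures. Add a low-evaporation lid designed for gas exchange, since breathable film alone can still lose a lot of water. If that leaves too few wells, use more plates or switch to 50 mL vented spin tubes with 10 to 15 mL cultures.

Before using cells, run a medium-only plate for three or four days at your usual settings. Weigh it daily and compare edge and center volumes at the end, aiming for less than about 1% loss per day. During the experiment, weigh after each feed or sampling and again before the next, so you can replace evaporation with sterile water.

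For the repeat, I'd test 0, 5, 10 and 20 mM of each sugar separately, in at least triplicate, with randomized positions and controls on every plate. Keep addition volumes equal and include a 20 mM sorbitol osmotic control. Hold glucose consistent and moderate, around 2 to 3 g/L without letting it run out, because it can compete with both sugars for uptake. Record volume, osmolality and viability at harvest, and collect all wells on the same day, ideally above 80% viability.

In fed-batch CHO, sugars added on top of full glucose can look inactive. If a clean repeat is flat, retest each in place of about 20, 40 and 80% of the glucose feed before dropping it. This doesn't always help, so compare with the same additions on top of full glucose, watching residual glucose and titer.

It's worth replotting the existing data using only the interior wells, looking at galactosylation and high mannose separately. Those wells may have evaporated somewhat too, so use any trend only to help choose doses.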